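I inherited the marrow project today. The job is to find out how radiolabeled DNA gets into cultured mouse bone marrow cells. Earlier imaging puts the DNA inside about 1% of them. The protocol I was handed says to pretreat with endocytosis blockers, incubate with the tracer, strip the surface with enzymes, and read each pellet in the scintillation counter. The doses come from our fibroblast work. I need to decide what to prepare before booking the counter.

Ordinarily I would read pellet counts as endocytosis, but a blocker that damages membranes could admit tracer into the other 99%, despite stripping. That adds roughly kd/f to my treated-to-control ratio, with d the newly leaky fraction, f the competent fraction, and k their per-cell DNA ratio, leaky over competent. At equal loading, 1% leakage cancels a perfect block. Fibroblast doses guarantee nothing here. I'll titrate in parallel wells, estimating d with impermeant dye and k with fluorescent DNA, until kd/f is far below my expected drop. That check is unvalidated, so I'll also look for damage microscopically.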